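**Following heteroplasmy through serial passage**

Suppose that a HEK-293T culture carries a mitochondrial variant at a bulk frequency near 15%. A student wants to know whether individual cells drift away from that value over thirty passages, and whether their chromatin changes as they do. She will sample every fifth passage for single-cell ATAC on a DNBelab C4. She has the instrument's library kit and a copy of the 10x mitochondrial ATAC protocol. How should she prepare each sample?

She should fix every sample in cold absolute methanol. Borrowing the formaldehyde fixation from 10x seems natural, but on C4 it gives only about 10–20% mitochondrial fragments in these cells. Methanol raises the share to roughly 60–70% and improves enrichment at transcription start sites as well. The reason for the difference is unknown.

Yield matters because heteroplasmy is estimated by counting molecules. With n independent fragments covering a variant of true frequency p, the sampling variance is p(1 − p)/n. Sparse coverage therefore widens the apparent spread between cells, which is the very quantity used to measure drift.

**Fixation.** Set the centrifuge to 4°C and 5 minutes for all spins. Hold the cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Pellet them at 300 × g, take them up gently in 1 mL of cold PBS, and pellet again.

**Permeabilization.** Add 100 µL of buffer containing 10 mM Tris-HCl (pH 7.5), 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. After 10 minutes on ice, dilute with 1 mL of the same buffer made without NP-40 at pH 7.4. Collect the cells at 400 × g and wash them twice at that speed.

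**Libraries.** Suspend the cells in PBS with 1% BSA, count them using DAPI, and follow the DNBelab C Series Single-Cell ATAC Library Prep Set. Align to a reference whose nuclear copies of mitochondrial DNA are masked.

**Scaling up.** First divide a human–mouse cell mixture between the two fixatives, with equal lysis and equally shallow sequencing. Confirm that methanol increases unique mitochondrial fragments per cell, preserves adequate nuclear counts and start site enrichment, and keeps wrong-species mitochondrial DNA within about 1%. Tune lysis and washing if purity or nuclear signal suffers. Then apply the same methanol preparation from the first passage to the last.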